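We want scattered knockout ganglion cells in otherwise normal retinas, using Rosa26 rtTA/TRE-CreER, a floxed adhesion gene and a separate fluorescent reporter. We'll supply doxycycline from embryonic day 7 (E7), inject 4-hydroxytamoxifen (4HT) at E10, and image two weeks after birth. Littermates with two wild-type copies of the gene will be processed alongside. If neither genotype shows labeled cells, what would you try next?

Best answer. Most people would fear that the knockout kills the cells, but that wouldn't explain blanks in wild-type littermates.

Look at what both genotypes have in common, which is an expression switch that nobody operates during the first week of development. Switches of this sort can be lost through inactivity, probably because the promoter gets epigenetically silenced. Supplying the inducer afterward then achieves little.

Your CreER depends on just such a promoter. With both components at Rosa26, ganglion cell labeling is scant or absent once the doxycycline start slips beyond about E5. So E7 is too late, and neither the reporter nor your floxed gene is likely to see much recombinase. Escalating the 4HT would use up litters, and might persuade you that mosaics can't be made with this driver.

I would change the schedule now. Begin doxycycline at E2–E4, counting from the plug, and leave the injection at E10. Try 1 mg/mL in the drinking water from E3 through E11. Add doxycycline-only litters, since recombination without 4HT would blur the time of deletion, and a positive control given doxycycline from conception plus 4HT. Once wild-type retinas show cells, titrate 4HT without altering the doxycycline. Floxed alleles differ in sensitivity, so choose the final dose by confirming that labeled cells in the mutants have actually lost your protein.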